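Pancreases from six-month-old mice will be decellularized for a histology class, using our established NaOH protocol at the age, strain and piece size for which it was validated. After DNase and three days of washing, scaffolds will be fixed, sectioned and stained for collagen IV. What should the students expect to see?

Leftover alkali might seem a threat to the antibodies, but three days of washing will remove it.

More to the point, the plan takes away a tissue's filling and relies on the remainder to keep its form. That fails if the remainder cannot support itself. Embryonic and newborn pancreas collapses even in brief, dilute NaOH, probably because its matrix is immature, and needs 5 minutes of crosslinking in 5 mM EDC beforehand. These donors, however, are adults, and the protocol is already validated on their mature matrix. Expect recognisable lobules, with collagen IV outlining empty acini and ducts.

1. Run the NaOH treatment as written, without crosslinking.
2. Digest with DNase and complete the washes.
3. Fix, section and stain as usual.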